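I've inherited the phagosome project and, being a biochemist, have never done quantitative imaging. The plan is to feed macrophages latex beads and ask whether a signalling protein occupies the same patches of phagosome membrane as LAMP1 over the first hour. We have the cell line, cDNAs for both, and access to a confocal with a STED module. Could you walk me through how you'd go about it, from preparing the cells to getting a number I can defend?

I'd fix a synchronised time course, image LAMP1 in STED and your protein in STED or confocal depending on its abundance, and measure the correlation between the proteins around each phagosome's rim. Get it working in confocal first.

Stain endogenous LAMP1 with an antibody and a STAR RED secondary, since overexpression can distort lysosomes. Express your signalling protein stably at low levels as a HaloTag fusion, and check that it still functions. Label it with about 200 nM JF585 ligand for 30 minutes, then wash for 30. Both dyes deplete at 775 nm, which keeps the channels aligned, so confirm you have that laser. For live imaging, use Halo and SNAP fusions instead.

Pilot a GFP fusion too, at your dimmest time point. In STED, a scarce protein can break into chance dots that pull correlation towards zero. If yours does, and GFP gives a more reproducible rim, record GFP confocally before the LAMP1 STED scan and check channel alignment. You then compare patches only down to about 250 nm. For live work, Halo would then go on LAMP1.

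Plate cells on #1.5 coverslips and add about five IgG-coated 3 µm beads per cell. Silica is worth substituting if the biology allows, because latex distorts the STED beam. Spin them on cold at 300 g for two minutes, wash and warm to 37 °C. Fix at 5, 15, 30 and 60 minutes in 4% formaldehyde for 15 minutes. Stain external beads with a 488 nm secondary (405 nm if using GFP) before permeabilising so you can exclude them, then stain LAMP1 using 0.1% saponin. Expect little LAMP1 at five minutes.

Image each bead's equator with 20 to 25 nm pixels, line-sequential channels and constant settings. Choose phagosomes without looking at their overlap, and include single-label samples to check bleed-through.

In Fiji, trace the rim with a line about 150 nm wide and calculate Pearson's r between the two raw intensity profiles. Whole-image correlation would mislead you, because any two rings overlap. Rotate one profile around the ring to get the chance distribution, and stain LAMP1 in both colours to find your practical ceiling. Report rim intensity too, because dim signal lowers r and recruitment alone can mimic increasing colocalisation.

Measure 20 to 30 phagosomes per time point in at least three independent experiments, and do the statistics on the experiment means.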